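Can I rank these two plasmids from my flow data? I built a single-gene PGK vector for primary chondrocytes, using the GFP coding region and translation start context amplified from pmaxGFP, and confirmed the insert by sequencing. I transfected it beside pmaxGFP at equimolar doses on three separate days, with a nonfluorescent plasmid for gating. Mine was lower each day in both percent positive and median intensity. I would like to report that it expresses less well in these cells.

Yes, you can report that. Comparisons with pmaxGFP become misleading when the other vector encodes a different fluorescent protein. Even a near relative such as TurboGFP can give less signal per cell, leaving more cells hidden in autofluorescence and making a good vector look poor. In that case, you would need to put one reporter into both plasmids before ranking them.

You took your GFP and its start context from pmaxGFP itself, and both plasmids express it as a single gene. The reporters already match, so there is nothing to reclone.

Divide your vector's percent positive by the pmaxGFP value from the same day, do likewise for intensity, and present those ratios with their spread across days. Ratios consistently below one reflect a real difference between the vectors in your chondrocytes. If you want more expression, test the promoter and intron first.

Keep your wording about expression, since a weaker promoter can lower the positive fraction even when just as much DNA gets in. A claim about delivery would need its own uptake measurement.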